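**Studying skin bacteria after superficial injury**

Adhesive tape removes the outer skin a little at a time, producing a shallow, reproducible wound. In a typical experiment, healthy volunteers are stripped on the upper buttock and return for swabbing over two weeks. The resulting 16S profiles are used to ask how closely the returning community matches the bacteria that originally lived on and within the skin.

The deep baseline must be shallower than the wound. Bacteria mainly occupy the outer layers, and their DNA becomes undetectable after about 15 strips. Swabbing the new wound therefore tends to give a failed or contaminated reference, which exaggerates the distance of later samples from baseline. About 10 strips still leave a community that can be sequenced.

These counts rest on limited evidence, and laboratories disagree. Verify them by 16S qPCR at 0, 5, 10 and 15 strips, adopting the deepest level consistently above air-exposed blanks.

On day 0, mark three patches of about 2 cm² on one buttock and strip them 0, 5 and 10 times. Immediately swab each once, using about 50 firm strokes of a moistened swab. Separate patches guard against depleting or mixing layers. On the opposite buttock, strip four unswabbed patches 15 times, and sample a different one on days 1, 3, 7 and 14. Report weighted UniFrac distances to each person's surface and deep baselines, since the surface alone can understate recovery.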